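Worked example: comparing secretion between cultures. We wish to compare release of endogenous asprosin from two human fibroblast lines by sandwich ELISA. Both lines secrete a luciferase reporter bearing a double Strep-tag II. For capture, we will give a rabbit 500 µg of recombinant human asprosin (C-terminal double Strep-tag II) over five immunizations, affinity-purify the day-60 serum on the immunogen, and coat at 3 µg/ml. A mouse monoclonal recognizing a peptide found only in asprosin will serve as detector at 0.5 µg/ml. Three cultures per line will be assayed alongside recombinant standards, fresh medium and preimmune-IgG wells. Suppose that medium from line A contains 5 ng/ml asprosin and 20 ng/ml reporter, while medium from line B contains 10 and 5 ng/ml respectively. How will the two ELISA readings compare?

The rabbit will probably make some antibodies against the Strep-tag, and purification on the tagged immunogen will retain them, so the plate may capture reporter. Could that inflate the reading for line A? Signal also requires the detector to bind, and its peptide is absent from both the reporter and related proteins such as placensin. Nor will reporter displace endogenous asprosin, which is untagged and binds different antibodies in the coat. Both readings therefore follow asprosin alone, and the fourfold difference in reporter does not matter. After subtracting background, and within the working range of the standard curve, line B will read about twice as high as line A.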